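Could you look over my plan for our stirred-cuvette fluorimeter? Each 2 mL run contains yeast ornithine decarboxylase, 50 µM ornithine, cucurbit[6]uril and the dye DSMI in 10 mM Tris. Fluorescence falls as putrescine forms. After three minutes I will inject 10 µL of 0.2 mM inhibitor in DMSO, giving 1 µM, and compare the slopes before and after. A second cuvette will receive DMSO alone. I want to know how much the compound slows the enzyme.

Change the injection first. It gives 0.5% DMSO, about 70 mM, and at that concentration the solvent pushes DSMI out of cucurbit[6]uril. Roughly 0.056% halves the signal, so expect to lose about nine tenths. Both cuvettes would dim and flatten even with fully active enzyme, and subtracting one from the other cannot recover the response.

Keep final DMSO at or below about 0.005%. Dissolve the compound in water if you can. Otherwise, solubility permitting, prepare 20 mM in DMSO, dilute it 100-fold in buffer and inject 10 µL of that. You still deliver 1 µM. Prepare the control injection the same way.

That limit rests on little evidence and varies with reporter and buffer, so titrate DMSO against your complex and against dye alone. Without enzyme, your vehicle should barely change the brightness or the drop caused by saturating putrescine. Inject the inhibitor into an enzyme-free cuvette too, since it might bind the host itself. Once those checks pass, compare its change in slope with the control's.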